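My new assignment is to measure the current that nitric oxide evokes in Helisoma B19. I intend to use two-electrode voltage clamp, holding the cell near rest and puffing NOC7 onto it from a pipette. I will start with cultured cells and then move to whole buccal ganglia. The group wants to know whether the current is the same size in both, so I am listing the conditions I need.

I need a condition with the ganglion's nitric oxide synthase blocked, or I could mistake a hidden current for an absent one. In current clamp, that enzyme's activity masks B19's depolarization to 100 µM NOC7 in excised ganglia in L-15. Puffed donor under voltage clamp goes beyond that finding, but suppressing production is the sensible first move. If the current is missing, I will give ganglia 1 mM L-NAME plus 100 µM 7-nitroindazole for 1 to 2 hours and repeat the identical puff, checking against time-matched vehicle controls before I consider synapses.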